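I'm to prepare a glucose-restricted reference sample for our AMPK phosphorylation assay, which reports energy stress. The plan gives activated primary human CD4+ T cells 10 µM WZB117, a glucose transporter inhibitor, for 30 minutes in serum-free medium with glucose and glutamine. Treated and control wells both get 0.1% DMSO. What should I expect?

Solvent stress is the obvious worry, but the DMSO is matched. What bothers me is defining a condition by a drug's advertised action, when anything else it disturbs enters the same signal. Autophagy researchers meet this when prolonged blockade of breakdown changes reporter spots even in cells incapable of autophagy, possibly through side effects.

AMPK also responds to failing respiration, so I could get a convincing rise and mislabel it glucose restriction. In these cells WZB117 can depress respiration from 1 µM, probably off-target, although glycolysis stops only around 100 µM.

Reports conflict, so I'll titrate 1–100 µM against vehicle, watching oxygen consumption for 25 minutes with glutamine but no glucose, then acidification after adding 1 g/L glucose. I need strong glycolytic inhibition with normal respiration and viability. Quite possibly no dose will deliver that, and I'll make the reference by withdrawing glucose.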